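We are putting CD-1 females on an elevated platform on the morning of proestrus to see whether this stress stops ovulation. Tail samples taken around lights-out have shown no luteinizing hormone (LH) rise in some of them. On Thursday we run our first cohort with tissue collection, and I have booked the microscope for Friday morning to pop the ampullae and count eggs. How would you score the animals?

Search the full length of both oviducts before calling any mouse negative, and record where the eggs are as well as how many. Eggs released early may have left the ampulla by Friday morning, so even with flat LH, checking only there can exaggerate blockade.

Dissect 16 to 17 hours after the expected peak, keeping the ovary and a bit of uterus on each tube. Make sure your controls have swollen ampullae with eggs in cumulus. In buffered saline, puncture the swollen ones, and tease apart the entire oviduct wherever the ampulla is unswollen or empty. Flag torn tubes.

Call ampullary eggs roughly on time, lower eggs apparently early, and two fully searched, empty tubes "no ovulation detected by collection." Set those calls beside a separate surge score, using your proestrous morning LH mean plus three standard deviations as the threshold.

Expect the early group to be small or absent in most cohorts, although evidence is limited. If it appears, check the timing by collecting another cohort sooner. Position alone cannot demonstrate an early surge.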